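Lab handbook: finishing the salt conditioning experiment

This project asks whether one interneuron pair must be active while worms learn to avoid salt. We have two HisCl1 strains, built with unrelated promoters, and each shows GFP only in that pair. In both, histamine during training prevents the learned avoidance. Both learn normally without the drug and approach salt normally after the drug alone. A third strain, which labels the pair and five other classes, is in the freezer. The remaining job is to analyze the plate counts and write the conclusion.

1. Look first at the outcome in the specific strains. Narrow drivers can mislead when learning survives, because other cells may compensate or silencing may be weak. That outcome would call for testing the broad strain, knocking down its HisCl1 in the pair, and looking for recovery. Here two independent specific drivers already block learning, so leave the third strain frozen and analyze as usual.

2. Calculate a chemotaxis index for each plate as (worms at salt minus worms at control) divided by total worms. Use plates from separately conditioned groups as replicates, because animals handled together are not independent.

3. Run a two-way ANOVA for each strain, with training and histamine as factors. The interaction tests whether the drug changes learning.

4. Show the drug-free and drug-only controls, since they argue against a sick strain or lingering chemotaxis defect.

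5. If both interactions support the defect, conclude that the pair's activity is needed during this training. Unrelated promoters are unlikely to share the same unseen expression elsewhere. Limit the claim to the task tested.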